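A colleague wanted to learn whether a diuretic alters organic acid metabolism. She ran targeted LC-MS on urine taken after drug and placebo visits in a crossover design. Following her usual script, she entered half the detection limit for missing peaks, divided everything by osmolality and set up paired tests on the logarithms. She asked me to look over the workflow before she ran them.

The drug itself can change the denominator. Wherever it halves osmolality, an unchanged background peak or her substituted constant will appear to double, mimicking a drug effect. She should undo the substitution, treat missing peaks as censored, and check chromatograms from the most dilute specimens to confirm that each acid remains quantifiable. Next she should regress log raw concentration on log osmolality, overall and within each treatment. Measurable acids with slopes around one can be divided. Those that stay level regardless of dilution need separate analysis without division.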